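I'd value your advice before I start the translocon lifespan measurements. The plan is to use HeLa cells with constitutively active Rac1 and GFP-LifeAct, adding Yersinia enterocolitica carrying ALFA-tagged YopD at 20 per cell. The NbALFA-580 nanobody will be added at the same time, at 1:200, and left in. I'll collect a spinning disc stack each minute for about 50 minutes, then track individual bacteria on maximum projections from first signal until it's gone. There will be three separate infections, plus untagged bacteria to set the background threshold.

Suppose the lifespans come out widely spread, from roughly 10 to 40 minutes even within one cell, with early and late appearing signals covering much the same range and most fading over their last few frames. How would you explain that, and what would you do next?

Let's first ask whether bleaching could draw these traces. Each signal receives at most about 50 stacks, and bacteria in one cell get similar illumination. Bleaching should cause a steady proportional decline once labelling ends, with brighter spots staying above threshold longer. To generate lifespans of 10 to 40 minutes, it would need to be fast and act on very different starting intensities. Signals that hold up and then fade over a few frames fit that poorly. The similarity of early and late signals argues against cumulative photodamage, though it says less about bleaching, since each spot recruits fresh dye.

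Next we should consider the recording window. A signal appearing at minute 30 cannot show a 40-minute lifespan, so tracks still visible at the end must count as censored. This can shorten our average, but it cannot create a fourfold spread among completed tracks.

We also need to be clear about what disappears. The nanobody binds tightly and travels inward with YopD once the compartment seals, so sealing alone should not extinguish it. Fading more likely marks degradation or dispersal of labelled YopD, and the pore may have stopped working earlier.

Our likeliest explanation is therefore real variation between individual bacterial compartments. Each seals and matures on its own schedule, followed by fairly rapid removal of its translocon material. The spread within one cell shows that differences between cells, such as Rac1 expression, cannot be the whole explanation.

I would go ahead, extending some movies and imaging a subset every three minutes, where we expect similar lifespans in minutes despite a third of the exposure. Then we can align fading with a maturation marker such as Rab7 or LAMP1, and with galectin-3 for membrane damage. If fading follows maturation and is delayed by bafilomycin or lysosomal protease inhibitors, we have good support for degradation setting the endpoint.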